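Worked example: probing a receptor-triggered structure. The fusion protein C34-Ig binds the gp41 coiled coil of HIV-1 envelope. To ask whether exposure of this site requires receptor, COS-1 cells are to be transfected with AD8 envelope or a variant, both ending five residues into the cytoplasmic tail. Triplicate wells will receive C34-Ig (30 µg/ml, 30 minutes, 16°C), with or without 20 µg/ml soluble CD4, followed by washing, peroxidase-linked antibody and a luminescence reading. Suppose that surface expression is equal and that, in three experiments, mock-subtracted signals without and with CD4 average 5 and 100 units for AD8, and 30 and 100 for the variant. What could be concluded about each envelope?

The informative comparison is each envelope's signal without CD4 relative to its own signal with CD4. AD8 rises twentyfold, from 5% of its induced level, whereas the variant rises about 3.3-fold, from 30%. With equal surface expression and equal induced signals, the sixfold difference in basal binding is not readily explained by the amount of envelope or its capacity to bind the probe.

One concern is that shortening the cytoplasmic tail can loosen the ectodomain, so a normally closed envelope might appear spontaneously open. To account for this result, however, truncation would have to open the variant selectively. AD8 carries the same truncation and remains almost silent without CD4, so neither the deletion nor the incubation causes much general exposure. An interaction with the variant's sequence is possible, but would itself reflect a difference between the envelopes. It limits extrapolation of the exact percentages to full-length protein without undermining the matched comparison.

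Another possibility is that basal binding reflects misfolded envelope or gp41 left after gp120 shedding. Such material would have to be much more abundant for the variant while leaving total expression and induced binding unchanged. Moreover, gp41 that has collapsed into the six-helix bundle has its C34-binding groove occupied. This is the less likely explanation.

In these constructs, therefore, exposure of the AD8 coiled coil depends almost entirely on CD4. The variant exposes the site appreciably without receptor, giving about six times the AD8 signal, and remains responsive to CD4. This supports a greater tendency to adopt the exposed conformation spontaneously, although it does not establish CD4-independent entry or mean that exactly 30% of trimers are open at once.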